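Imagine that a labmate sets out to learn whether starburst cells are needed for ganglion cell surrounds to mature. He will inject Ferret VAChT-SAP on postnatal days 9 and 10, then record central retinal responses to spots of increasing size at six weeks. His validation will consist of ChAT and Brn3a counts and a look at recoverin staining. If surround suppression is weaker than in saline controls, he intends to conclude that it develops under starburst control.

That conclusion would not follow, because his validation skips a population that this treatment devastates. Central ferret retina loses around 90% of its horizontal cells under this protocol, on a par with the starburst depletion, and becomes thinner. Most ganglion cells persist and recoverin staining looks normal by eye, so his three markers would reassure him. Showing that the antibody stains selectively would not rescue the argument. The omission matters especially here, since horizontal cells contribute to receptive field surrounds.

He should reserve treated and saline retinae for 18 μm cryosections and add calbindin and calretinin to the panel. Labeled somata along the outer edge of the inner nuclear layer give the horizontal cell count. For each retina, he should count all the stained classes and measure thickness in four to six sections, using two 1-mm fields located 500 μm either side of the optic nerve head.

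Even complete counts cannot say which loss weakens a surround. I would have him present the full survey and rewrite the claim as "VAChT-SAP treatment weakens surround suppression."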